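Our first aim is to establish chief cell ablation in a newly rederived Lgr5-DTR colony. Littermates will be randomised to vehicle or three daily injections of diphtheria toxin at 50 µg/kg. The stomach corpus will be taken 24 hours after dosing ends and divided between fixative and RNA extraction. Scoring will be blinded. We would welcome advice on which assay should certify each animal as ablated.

The natural choice is to measure the gene that defines the targeted cells, but you will be sampling a heavily disturbed population. Under those conditions, a signature can outlast its usual bearer because others supply it. Stool from people with short bowel syndrome offers an example: several genes associated with bile acid conversion are detected when its products are nearly absent, probably owing to similar genes in other bacteria.

In your samples, the gland and isthmus cells that escape killing could supply Lgr5. Chief cell survival would be overestimated, and a responsive colony might be written off.

After this regimen, Lgr5 mRNA can look normal even though chief cells are almost entirely lost, apparently because their neighbours upregulate it. Neither Lgr5 qPCR nor in situ hybridization should therefore certify animals. Use the fixed half for gastric intrinsic factor (GIF) immunofluorescence with GSII lectin, recording double-positive cells separately because they may be transitional or regenerating. As the evidence across laboratories is mixed, use the RNA to check whether Lgr5 follows those counts in your colony. Certify mice that show near-complete loss of basal GIF-positive cells relative to vehicle, confirmed histologically.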